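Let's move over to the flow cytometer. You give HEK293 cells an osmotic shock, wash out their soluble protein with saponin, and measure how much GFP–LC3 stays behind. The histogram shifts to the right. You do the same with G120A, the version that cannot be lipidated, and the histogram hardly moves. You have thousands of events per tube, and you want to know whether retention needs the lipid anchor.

Ask yourself what else is in those cells. They contain untagged, lipidated LC3, invisible to your detector and perhaps taking the mutant's place. Collecting more events won't remove it.

So run both reporters in verified ATG5 knockouts too, and subtract each one's unshocked signal. If both now show increased retention, and microscopy places them on membranes rather than aggregates, the anchor is dispensable. We have little evidence on how common this is, and competition remains a hypothesis. Your mutant may truly need the anchor, but your original tubes cannot settle that.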